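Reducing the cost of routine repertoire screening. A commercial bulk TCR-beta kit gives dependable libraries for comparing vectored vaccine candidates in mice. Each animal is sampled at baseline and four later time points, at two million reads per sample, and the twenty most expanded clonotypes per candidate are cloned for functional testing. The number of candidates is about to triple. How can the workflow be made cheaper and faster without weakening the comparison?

I'd keep the kit and cut the number of libraries and cloned receptors, which usually cost much more than the reads. Test each cut on your existing data first, accepting it only if the candidate ranking holds.

- Sequence three time points. Baseline, peak and memory will probably carry the comparison, saving 40% of libraries. Bank the other bleeds as lysates in case a vector has different kinetics.
- Reduce depth. Downsample old runs to one million, 500,000 and 250,000 reads. Around 500,000 is often enough for expanded clones, although rare clones and diversity estimates suffer. Keep RNA input unchanged and, with UMIs, aim for roughly five to ten reads per molecule.
- Clone only for finalists. For every candidate, sort tetramer-positive or peptide-activated splenocytes at the endpoint and match their sequences to that animal's bleeds. This adds one library per mouse but separates insert responses from vector responses. Then clone five to ten receptors from each of the best two or three candidates, getting paired chains from a hashtagged single-cell run.
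- Batch the bench work. Use 96-well bead extraction, unique dual indexes and a larger shared sequencing run, and ask for volume pricing. Half-volume reactions are worth trying on about eight previously measured RNAs.

Keep the number of mice per candidate and avoid pooling animals, because biological replication gives the comparison its power. You can share empty-vector controls among concurrent candidates with the same backbone, production method, dose, route and schedule. Sequence them at the same time points and depth and judge bulk changes against them, since the vector alone may reduce diversity as much as a vaccine does. Include a reference vaccine in every cohort, and spread candidates across plates with a common control RNA.

If that still costs too much, screen everything by ELISpot or intracellular cytokine staining and sequence banked samples from the leaders and their empty-vector controls. This is the better route anyway when response magnitude decides the ranking. In-house library preparation can pay off at many hundreds of samples a year, but it brings different amplification biases, so switch only between studies and after a side-by-side comparison.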